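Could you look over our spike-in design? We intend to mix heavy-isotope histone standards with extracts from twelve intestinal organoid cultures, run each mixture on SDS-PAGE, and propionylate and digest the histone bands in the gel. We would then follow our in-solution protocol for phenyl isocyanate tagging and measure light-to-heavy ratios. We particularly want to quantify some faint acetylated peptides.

Change the tagging step. On gel-extracted histones, the usual 1% phenyl isocyanate for 60 minutes leaves an appreciable portion untagged. Your heavy standard shares that loss, but it cannot restore the intensity that faint peaks need.

Working in a fume hood, freshly dilute the reagent to 5% (v/v) in acetonitrile. Pipette 3 µl into 10 µl of peptides buffered to pH 8.5, and hold at 37 °C for 90 minutes. More signal will end up in the tagged form, although some untagged peptide may persist. Treat all twelve mixtures this way.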